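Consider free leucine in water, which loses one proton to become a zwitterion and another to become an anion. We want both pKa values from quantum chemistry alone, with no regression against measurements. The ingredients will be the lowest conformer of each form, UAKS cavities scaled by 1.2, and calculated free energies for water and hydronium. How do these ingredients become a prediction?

Each step transfers a proton to water, so ΔG = G(base) − G(acid) + G(hydronium) − G(water). With 1 M standard states, Ka equals exp(−ΔG/RT) multiplied by water's concentration, about 55 M. Hence

pKa = ΔG/(RT ln 10) − 1.74.

The species differ in charge, so their solvation errors need not cancel. At room temperature, every uncancelled 1.36 kcal/mol moves the answer one unit, and no fitted constant subtracts it. For amino acids in these cavities, IEF-PCM leaves an average surplus of about two units.

We therefore change the energies. D-PCM removes most of the surplus, but only if compensated for electron density escaping the cavity. Whether this improves the physics or merely offsets errors in the radii and reference is unsettled. Individual predictions still miss by roughly two units.

Obtain geometries with IEF-PCM/`6-31+G*`. Evaluate all species in Gaussian 09 at M06-2X/`6-31++G**`, avoiding ωB97X-D, which loses the advantage. Specify `SCRF=(DPCM,Solvent=Water,G03Defaults,Read)` with the compensation keyword `ICOMP=4`, plus `Radii=UAKS`, `Alpha=1.2` and `Surface=SES`. Insert the resulting free energies into the equation for each of leucine's steps.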